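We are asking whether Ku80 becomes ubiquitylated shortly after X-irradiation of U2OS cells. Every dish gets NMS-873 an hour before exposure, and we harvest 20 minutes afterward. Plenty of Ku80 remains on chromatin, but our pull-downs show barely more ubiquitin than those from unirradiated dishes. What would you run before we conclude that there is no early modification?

Run it drug-free. Advance inhibition of p97, as with the proteasome, can choke off induced ubiquitylation, most likely by leaving too little free ubiquitin. Ku80 could therefore be abundant on chromatin yet poorly modified.

Set up vehicle and pretreated cells, each with and without X-rays. Collect an early time course with denaturing lysis and nuclease digestion. Divide ubiquitin by recovered Ku80, setting unirradiated vehicle to one. Stronger induction in vehicle implicates your pretreatment. The evidence comes from UV-responsive proteins and is inconsistent across labs, so let this comparison decide for Ku80.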